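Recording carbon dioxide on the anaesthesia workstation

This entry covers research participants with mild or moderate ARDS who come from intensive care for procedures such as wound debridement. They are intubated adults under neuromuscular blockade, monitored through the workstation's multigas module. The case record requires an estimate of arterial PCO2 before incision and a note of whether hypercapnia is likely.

1. Have the anaesthetist confirm stable circulation, passive ventilation and tolerance of a pause, because ventilation will briefly stop.
2. Note ordinary end-tidal PCO2 for reference only. Adding the customary 5–6 mm Hg suits routine anaesthesia, but the ARDS gap is larger and more variable.
3. Select 10 breaths per minute and I:E 1:2 at unchanged oxygen. This gives slow units 4 seconds to empty.
4. **Hold end-inspiration for 10 seconds, then read the end of the first exhalation.** The hold is essential, as slow expiration alone appears to leave part of the gap.
5. Verify a plateau and undisturbed flow, because efforts can lower the result.
6. Resume previous ventilation. Avoid averaging back-to-back holds, which may interact.
7. Enter the value without a dead-space adjustment. The average gap has closed, leaving the reading 1–2 mm Hg high, with an SD near 3.
8. Flag values above 48 as probable hypercapnia. Lower values cannot exclude it.

Validation is sparse, so audit against pre-hold arterial samples. Use blood gases for severe ARDS, brain injury, hypocapnia, instability or tight control.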